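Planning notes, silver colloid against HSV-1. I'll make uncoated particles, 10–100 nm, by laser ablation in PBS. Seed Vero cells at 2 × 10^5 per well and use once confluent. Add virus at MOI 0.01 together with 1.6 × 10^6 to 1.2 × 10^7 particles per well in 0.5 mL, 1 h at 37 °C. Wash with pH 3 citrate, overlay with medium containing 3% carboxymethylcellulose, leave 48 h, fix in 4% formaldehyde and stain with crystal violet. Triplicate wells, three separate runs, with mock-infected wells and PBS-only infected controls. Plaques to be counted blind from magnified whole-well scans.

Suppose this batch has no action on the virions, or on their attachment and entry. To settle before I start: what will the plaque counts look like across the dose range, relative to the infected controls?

With virions, attachment and entry unaffected, the same number of cells should become infected in every well. Citrate then inactivates virus left outside, and washing removes most of the colloid.

Could silver retained by the cells still lower counts by harming the monolayer or slowing replication over 48 h? That depends on the mass present. A 100 nm silver sphere weighs roughly 5.5 femtograms, so even if every particle were that large, the top dose would be about 65 ng per well, or 0.13 µg/mL. At 50 nm it would be roughly 0.016 µg/mL. Toxicity generally takes micrograms per mL over many hours, whereas this exposure lasts one hour before washing, and chloride keeps free silver ions low. An effect after entry is therefore very unlikely.

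The inoculum is roughly 2,000 to 4,000 PFU per well, depending on cell number at confluence. Plaques will be crowded, and merging will lower the counts, but equally in treated and control wells. I'll check in a control well that they can be resolved on the scans, and dilute the virus throughout if needed.

Mock wells should show intact monolayers without plaques. Counts at every silver dose should be about 100% of the PBS-only infected controls, with ordinary well-to-well scatter and no dose-related trend.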